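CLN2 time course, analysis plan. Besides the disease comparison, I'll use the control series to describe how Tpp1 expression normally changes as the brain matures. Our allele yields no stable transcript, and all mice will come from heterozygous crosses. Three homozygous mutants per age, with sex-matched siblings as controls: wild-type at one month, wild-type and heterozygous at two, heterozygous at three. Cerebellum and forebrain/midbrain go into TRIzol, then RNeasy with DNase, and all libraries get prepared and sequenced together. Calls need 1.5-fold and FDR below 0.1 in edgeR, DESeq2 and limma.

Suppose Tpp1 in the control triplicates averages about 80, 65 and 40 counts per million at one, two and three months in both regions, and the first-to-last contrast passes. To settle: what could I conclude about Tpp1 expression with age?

Let's write the control genotypes under the ages. At one month we have two working Tpp1 copies, at two months a mixture of two and one, and at three months only one. Because the mutant allele yields no stable transcript, heterozygotes should have roughly half the wild-type message.

If age does nothing and each copy contributes 40 counts per million, we predict 80 at one month and 40 at three. At two months, two wild-types and one heterozygote would average 67, while the reverse would average 53. That reproduces 80, 65 and 40 almost exactly, in both regions. For age to explain the fall, the remaining allele would have to compensate almost completely, which we have no reason to assume. All three statistical packages will pass the contrast because they receive the same confounded data.

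Could heterozygotes also distort the disease comparison? Carriers of this recessive condition are generally healthy, so broad effects on other genes are probably small. The direct problem is Tpp1 itself.

We could not conclude that Tpp1 declines with age. The likeliest reading is roughly constant expression per working copy, with the apparent decline produced by changing control genotype. We should plot the two-month animals individually, expecting wild-types near 80 and heterozygotes near 40. Within-genotype comparisons give us a limited look at age, but describing normal maturation properly requires wild-type mice at all three ages.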